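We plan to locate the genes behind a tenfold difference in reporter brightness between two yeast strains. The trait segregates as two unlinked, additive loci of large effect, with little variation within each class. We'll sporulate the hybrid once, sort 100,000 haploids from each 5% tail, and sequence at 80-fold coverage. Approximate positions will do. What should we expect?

Each peak will give the combined effect of a whole inherited region, and combined effects can dwindle when their ingredients conflict. For traits built from many small contributions, linked alleles of opposite sign probably conceal loci, and unselected intercrossing can recover some. Evidence across laboratories is mixed, so test that if you ever map such a trait.

To hide a locus, though, its neighbours must offset most of its effect. Your two already segregate as large effects, independently of each other, and account for the difference you care about.

Expect two strong, broad peaks, with the brightening allele at each dominating the bright pool and depleted from the dim one. One meiosis and one sort suit this job, so proceed as planned.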